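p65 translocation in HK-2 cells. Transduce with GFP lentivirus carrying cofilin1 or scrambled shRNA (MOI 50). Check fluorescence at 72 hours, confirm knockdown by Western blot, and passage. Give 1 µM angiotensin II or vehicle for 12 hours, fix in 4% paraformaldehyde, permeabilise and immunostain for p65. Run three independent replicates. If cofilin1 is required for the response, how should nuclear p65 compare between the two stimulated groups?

In resting cells, IκB keeps most p65 in the cytoplasm. Angiotensin II signalling promotes IκB degradation and allows p65 to accumulate in the nucleus. If cofilin1 is needed along this route, depleting it should reduce that accumulation.

Lentiviral exposure at MOI 50 could itself stimulate innate signalling and influence NF-κB. To create a difference between the groups, however, it would have to affect them unequally, and both receive the same GFP vector at the same dose. The acute response to viral entry should also have largely subsided after 72 hours and a passage, and any lingering activation would be visible in the vehicle-treated cells. Transduction therefore does not change the prediction.

The useful readout is the nuclear-to-cytoplasmic p65 ratio, compared with each line's own vehicle control across the three replicates. Scrambled-shRNA cells should shift from mainly cytoplasmic staining to clear nuclear staining with angiotensin II. Knockdown cells may retain a small response, since shRNA rarely removes all of the protein.

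If cofilin1 is required, nuclear p65 should be clearly lower in stimulated cofilin1-knockdown cells than in stimulated scrambled controls, with p65 remaining largely cytoplasmic and closer to the vehicle pattern.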